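After a brief stimulus, the functional MRI signal rises and then dips below baseline. With repeated stimuli, each dip subtracts from later responses. People with shallow dips therefore hold a higher plateau and seem to adapt less, even when their adaptation is identical. A score can divide groups on a trait it was never meant to measure.

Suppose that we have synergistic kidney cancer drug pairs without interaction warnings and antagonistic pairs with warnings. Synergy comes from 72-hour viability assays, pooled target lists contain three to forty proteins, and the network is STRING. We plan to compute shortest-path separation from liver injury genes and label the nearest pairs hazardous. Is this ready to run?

The lists differ in size, and anything that feeds a score can masquerade as the property of interest. Like shallow dips, numerous or central targets could shift the result unaided, bringing a pair near almost everything. That explanation is untested, but synergistic, unflagged pairs do tend to lie closer to both disease and toxicity genes, though less consistently for liver injury. We could condemn our best candidates.

Closeness should not be read as risk. Keep STRING edges scoring above 400, and run a random walk from each pair's targets with restart probability 0.5. Rank the non-target genes, retain those above the curve's elbow, and test disease and toxicity sets separately for positive enrichment. Expect stronger disease enrichment for synergistic pairs and stronger liver injury enrichment for flagged pairs. Do not extend this reading to cardiotoxicity or neurotoxicity, which can remain reversed.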